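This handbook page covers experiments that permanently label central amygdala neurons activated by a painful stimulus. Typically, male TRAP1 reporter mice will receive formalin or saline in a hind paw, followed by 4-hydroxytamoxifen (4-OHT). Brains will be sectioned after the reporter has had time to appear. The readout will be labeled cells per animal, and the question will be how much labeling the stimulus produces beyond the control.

1. Schedule 4-OHT five hours after the paw injection. By then saline gives nearly baseline labeling in male TRAP1 mice, and formalin still gives much more.
2. Do not bring the dose forward to catch peak Fos. At two hours saline itself raises labeling, so you risk permanently marking cells that any injection would activate.
3. Run saline controls on the same schedule, because their background depends on the delay.
4. Use mice as replicates, since sections from one brain are not independent.
5. Run a pilot if you change to females, an oil vehicle, or another line, site or stimulus, because the best timing may differ. With a few mice per group, compare saline and your stimulus, at your usual delay and at five hours, against 4-OHT alone.
6. Let that pilot set the delay. Keep your usual one if saline is at baseline and the stimulus exceeds it. Switch to five hours if only that delay meets both conditions. If saline stays high at both, review your injection procedure or try waiting longer.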